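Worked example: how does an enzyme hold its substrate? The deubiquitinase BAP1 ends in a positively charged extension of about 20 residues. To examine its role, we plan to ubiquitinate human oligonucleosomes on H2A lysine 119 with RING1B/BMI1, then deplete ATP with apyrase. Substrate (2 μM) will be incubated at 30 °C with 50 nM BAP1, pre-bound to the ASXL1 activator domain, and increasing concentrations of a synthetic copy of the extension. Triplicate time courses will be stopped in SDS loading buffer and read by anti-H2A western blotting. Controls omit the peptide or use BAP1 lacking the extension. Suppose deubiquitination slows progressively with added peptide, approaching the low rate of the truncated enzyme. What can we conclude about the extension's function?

Let's draw two contacts between enzyme and substrate. The catalytic domain, helped by ASXL1, grips ubiquitin, while the positive extension could grip the nucleosome. If that picture is right, free peptide should occupy the extension's landing sites and make full-length BAP1 behave like the truncated enzyme. With 2 μM substrate and only 50 nM enzyme, we would expect to need micromolar peptide or more to cover those sites.

Could the peptide instead be inhibiting catalysis directly? To explain our curve, it would have to remove most of the activity over this same concentration range. Yet it is a short, basic sequence that the active enzyme already carries tethered to itself, and it has no evident resemblance to the folded ubiquitin surface that BAP1 recognises. Nucleosomes, meanwhile, offer it abundant DNA and an acidic patch. We also see the rate approaching that of the truncated enzyme, which competition predicts and catalytic inhibition gives us no particular reason to expect. Direct inhibition is therefore unlikely, and unchanged cleavage of ubiquitin-AMC with peptide present would be a simple confirmation.

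We might also wonder whether a cationic peptide just aggregates the oligonucleosomes. That can happen when enough DNA charge is neutralised, so it matters mainly at the highest doses. However, deleting the extension slows the reaction with no peptide present, and aggregation would have no reason to bring us to that same rate. It is a less economical explanation than loss of one contact by two different routes.

So we can conclude that the extension promotes H2A deubiquitination, most likely by helping BAP1–ASXL1 bind the nucleosome productively, and that the free peptide competes for this interaction. The residual rate reflects what the enzyme can do through its remaining contacts. We have not identified whether the extension binds DNA or histones, or whether its exact sequence matters beyond its positive charge.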